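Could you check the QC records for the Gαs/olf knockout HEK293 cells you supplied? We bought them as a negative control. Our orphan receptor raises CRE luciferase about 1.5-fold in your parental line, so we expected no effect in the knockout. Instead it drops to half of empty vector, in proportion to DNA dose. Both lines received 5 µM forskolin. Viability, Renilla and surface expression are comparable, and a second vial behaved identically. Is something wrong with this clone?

I don't have access to the QC records, but your results don't suggest a faulty clone. The likeliest explanation is that your receptor constitutively couples to both Gs and Gi. In parental cells, stimulation slightly outweighs inhibition, giving the modest 1.5-fold rise. Without Gαs/olf, only inhibition remains, and forskolin provides the signal against which you can see it. The DNA dose dependence fits this, and your viability, Renilla and expression controls argue against toxicity or poor transfection.

The quickest test is pertussis toxin. Repeat the DNA titration in both lines with and without 100 ng/mL overnight, keeping total DNA constant and normalizing to empty vector within each condition. If Gi/o is responsible, the drop should disappear in the knockout and the parental rise will probably grow. Include a known Gi-coupled receptor, such as D2 with quinpirole, to show that the toxin worked.

Run a forskolin curve from about 0.1 to 30 µM in each line too. Gαs enhances forskolin's action on adenylyl cyclase, so 5 µM may be near the reporter's ceiling in parental cells but well below it in the knockout. Compare the lines at similarly submaximal responses.

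If the drop survives pertussis toxin, measure cAMP directly. A fall in cAMP would suggest toxin-insensitive Gz, whereas unchanged cAMP would point to an effect on CREB or reporter expression. An unrelated membrane protein at matched expression will reveal any nonspecific burden.

To verify the clone itself, ask the supplier's technical support for the certificate of analysis and genotyping data, quoting your lot number. Functionally, 1 µM isoproterenol should raise cAMP through endogenous β2 receptors in the parental line but not the knockout. Adding back a little Gαs plasmid should restore that response and shift your receptor's effect toward stimulation.

If those checks pass, keep using the cells. The flat negative control you wanted is probably the knockout plus pertussis toxin, and you may have found a second pathway for your orphan.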